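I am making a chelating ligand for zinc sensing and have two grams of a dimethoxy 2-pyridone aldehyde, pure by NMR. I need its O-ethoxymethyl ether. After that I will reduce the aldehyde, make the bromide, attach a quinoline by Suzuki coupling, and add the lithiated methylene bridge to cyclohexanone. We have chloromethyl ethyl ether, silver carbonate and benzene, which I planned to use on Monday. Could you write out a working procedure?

Replace the silver carbonate and benzene with diisopropylethylamine (DIPEA) and DMF. Your conditions suit ordinary alkyl halides, but with chloromethyl ethyl ether, silver can give entirely N-alkylation, and less polar solvents also favour nitrogen. That isomer may fail at your ketone step.

1. Dissolve a small portion of the pyridone in dry DMF at about 0.3 M.
2. In a fume hood, add DIPEA (2 equivalents), then chloromethyl ethyl ether (3 equivalents), which is a volatile carcinogen. Stir for about 3 hours at room temperature.
3. Add water, extract with ethyl acetate, and measure the crude isomer ratio by NMR. Around 4:1 in favour of oxygen is a reasonable hope. If yours is poor, vary solvent polarity first.
4. Separate on silica, starting with 9:1 hexanes/ethyl acetate. Budget for losing about a third of your material overall.
5. Assign the isomers by carbon NMR, since their masses match and both can show a proton singlet near 5.7 ppm. The corresponding carbon lies near 91 ppm on oxygen and is expected at 71–78 ppm on nitrogen. HMBC correlations from those protons to both carbons flanking nitrogen confirm the N-isomer.
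6. Scale up and carry the O-ether forward. The group should survive reduction, bromide formation and coupling.
7. Treat the coupled compound with LDA (1.2 equivalents) in THF at −78 °C for 90 minutes, then add the ketone and allow 5 hours.

Judge that last step by adduct formation. The N-isomer can produce the same wine-purple colour without adding, perhaps because its anion is too stabilised. If you find you have carried it through, redo the protection before adjusting the lithiation.

The evidence for this selectivity is thin and its cause unproven. Related rings can behave differently in either step, so test both the protection and the addition before committing your stock.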